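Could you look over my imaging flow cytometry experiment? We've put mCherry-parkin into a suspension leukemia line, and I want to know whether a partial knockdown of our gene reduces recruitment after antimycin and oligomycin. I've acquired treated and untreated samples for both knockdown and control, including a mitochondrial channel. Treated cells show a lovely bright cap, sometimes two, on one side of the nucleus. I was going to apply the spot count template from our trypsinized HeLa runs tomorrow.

A cap counts as one spot whether it holds most of a cell's parkin or a small share. Your template could thus separate treated from untreated samples and overlook a weakened response.

Before opening the knockdown files, check in the control galleries that caps are typical and that your mask covers them whole. If so, adopt two main features: total spot mask area per cell, and mean pixel intensity inside that mask divided by the mean in the remaining cytoplasm. Exclude the nucleus from the denominator. Keep spotless cells in the gate, assign them zero area and no ratio, and report their percentage.

The evidence for this choice is narrow, so verify on your cytometer that weaker depolarization gives intermediate readings. Sample a later time as well, in case recruitment is merely delayed.

Then compare independent cultures, reporting counts alongside both features. Smaller, dimmer caps support reduced recruitment at that time, provided viable cell numbers hold up and the mitochondria have not simply clustered differently.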